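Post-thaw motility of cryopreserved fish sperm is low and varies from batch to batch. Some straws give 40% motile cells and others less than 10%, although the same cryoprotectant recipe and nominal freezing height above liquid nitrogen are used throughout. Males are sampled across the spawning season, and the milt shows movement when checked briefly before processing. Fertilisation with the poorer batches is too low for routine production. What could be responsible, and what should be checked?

My best bet is variable milt quality, since a brief look for movement passes samples too weak to survive freezing. Inconsistent cooling comes next. To separate them, freeze one pooled sample in three separate runs, and several individual males together in one run. Differences between runs implicate the process, while differences between males implicate the milt.

1. Milt may be aged late in the season or contaminated with urine. Plot past results against date, and look for swimming before activation, which suggests contamination. Score motility ten seconds after activation and freeze only samples above about 80%. If urine is unavoidable in your species, try collecting into a syringe preloaded with cryoprotectant-free extender, since contaminated milt can deteriorate within minutes undiluted. This may not improve post-thaw motility, so compare it with your usual collection on the same males.
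2. The same nominal height can give different cooling rates as nitrogen boils off. Use a floating rack, a single layer with a fixed number of straws, and the same lid position. Log a dummy straw with a thermocouple.
3. Sperm concentration changes through the season, so count cells and dilute to a fixed concentration.
4. Cryoprotectant exposure may vary, harming the straws that wait longest. Keep everything cold and time small batches identically.
5. Straws warm within seconds during transfer. Keep them under nitrogen, thaw consistently (about 40°C for five seconds for 0.25 mL straws) and use immediately.

Meanwhile, bank at peak season, test two straws per batch and increase the dose from marginal batches. If good milt still freezes poorly, compare rack heights and cryoprotectants on split samples.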